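When two processes can deliver the same outcome, measuring that outcome may not reveal that one has stopped. The survivor's work is credited to both.

Bacteria feeding on the iron-binding protein transferrin provide an example. On plates with just enough chelator to suppress background growth, a mutant without the transferrin receptor can grow normally, probably by capturing released iron through another transporter. More chelator exposes the defect.

Likewise, an RNA made in Arabidopsis veins can bleach nearby tissue even in mutants with impaired cell-to-cell movement, probably by using sap and a less affected class of channels. Producing the RNA in the leaf's outer layer forces it through the affected channels.

Worked case.

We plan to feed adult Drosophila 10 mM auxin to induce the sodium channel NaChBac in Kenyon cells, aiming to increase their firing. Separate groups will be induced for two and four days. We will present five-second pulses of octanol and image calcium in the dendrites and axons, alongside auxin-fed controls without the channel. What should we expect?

Calcium corresponds to growth or bleaching, and spiking to the route under test. The bypass is probably slow NaChBac depolarisation opening calcium channels, with local compensation increasing the influx. Imaging would then overstate firing.

The time course cannot be deduced from this reasoning and must simply be known. Responses are reduced at two days and normal at four, yet spiking is nearly abolished at both. The apparent recovery is no return of excitability.

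In the earlier examples one restricts the bypass, but here it is simpler to measure spikes directly. At whichever time behaviour will be tested, patch about ten somata per group in vivo. From near −60 mV, apply one-second steps from −40 to +100 pA in 10 pA increments. Plot fast spikes against current, checking by eye because they are small. The fallback is cell-body imaging, where responses remain reduced at four days; average ΔF/F over every soma without thresholding.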